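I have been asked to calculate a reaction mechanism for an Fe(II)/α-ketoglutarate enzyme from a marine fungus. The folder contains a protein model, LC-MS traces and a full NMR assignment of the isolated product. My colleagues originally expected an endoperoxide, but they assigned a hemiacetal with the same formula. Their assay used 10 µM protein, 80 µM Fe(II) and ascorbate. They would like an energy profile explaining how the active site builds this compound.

Before I model anything, I need to know that the hemiacetal forms in the active site. They added eight times as much iron as protein, so most of it was loose, with ascorbate keeping it ferrous. That could break a released endoperoxide and leave an isomer. The NMR assignment could be perfectly correct while I spend months explaining a step the enzyme never performs.

I will ask for a repeat with the iron left out, using protein that has never seen a chelator. Whatever metal copurifies may be enough. A matched tube gets 100 µM FeSO₄, both get an acid-free quench, and we compare retention times at the product mass. If nothing turns over, they can titrate iron to about one equivalent.

If a different peak appears without the supplement, I need its structure as my endpoint. My suspicion rests more on known chemistry than on direct evidence, so I also want that compound exposed to Fe(II) and ascorbate without protein. If the two tubes agree, the supplement is not the explanation.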